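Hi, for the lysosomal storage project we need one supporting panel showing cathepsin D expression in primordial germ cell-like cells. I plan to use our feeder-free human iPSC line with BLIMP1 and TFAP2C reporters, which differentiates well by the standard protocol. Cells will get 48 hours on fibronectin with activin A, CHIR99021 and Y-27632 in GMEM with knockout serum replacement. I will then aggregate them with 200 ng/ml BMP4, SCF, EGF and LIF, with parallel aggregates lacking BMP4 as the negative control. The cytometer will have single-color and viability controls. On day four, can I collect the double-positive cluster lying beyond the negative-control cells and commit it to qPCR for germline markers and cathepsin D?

What you describe is the usual route through incipient mesoderm-like cells, in a line that already differentiates well, so the main question is whether anything other than germ cell-like cells could land in your gate. BMP4-treated aggregates do make other lineages. Amnion-like and trophoblast-like cells can express TFAP2C, and endoderm-like cells can express BLIMP1, so either reporter alone would be ambiguous. Strong expression of both in a distinct cluster is the accepted signature of the cells you want, however, and your germline qPCR will check that identity in the very material you use for cathepsin D.

A false double-positive signal is the next possibility. Dying cells from aggregate cores can fluoresce in both channels, and spillover can push single-positive cells onto the diagonal, but your viability and single-color controls address those. The aggregates lacking BMP4 establish the background in cells that have had the same handling. Two single-positive cells stuck together could also pass, though ordinary singlet gating should leave too few to form a convincing cluster.

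Timing is not a concern either. By day four the population is normally well resolved and expresses early markers such as SOX17 and NANOS3, with SOX2 reduced. Late markers such as DDX4 and DAZL should be low or absent, so their absence would not mean the induction had failed.

Finally, cathepsin D is widely expressed, so contaminating somatic cells could contribute some transcript. That would matter if you were claiming germline specificity or a small difference between populations. For a supporting panel showing expression, a few stray cells are unlikely to account for a clear signal from a sorted population.

I see little risk of collecting the wrong cells with this design. Go ahead and sort the live, double-positive cluster on day four and commit it to qPCR as planned.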